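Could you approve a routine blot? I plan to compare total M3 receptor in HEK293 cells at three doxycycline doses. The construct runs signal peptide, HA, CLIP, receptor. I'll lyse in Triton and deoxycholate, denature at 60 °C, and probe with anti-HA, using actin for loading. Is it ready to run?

You are trusting one readout to cover every state of a protein, and states that an assay cannot register simply vanish from the result. Detergent agarose gels have a comparable blind spot: they display sturdy aggregates well, but can hide large differences in small or fragile ones.

On your construct, anti-HA can miss the mature, N-glycosylated majority even on a denaturing blot, although the mechanism is unknown. Your totals would read low, and the dose comparison would be distorted if maturation varies with expression.

So make two changes first. Switch to anti-SNAP/CLIP, and add control lanes from parental cells and cells given about 6 µM tunicamycin throughout induction. The slower receptor band that tunicamycin removes is the mature form. Report mature plus immature signal, divided by actin.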